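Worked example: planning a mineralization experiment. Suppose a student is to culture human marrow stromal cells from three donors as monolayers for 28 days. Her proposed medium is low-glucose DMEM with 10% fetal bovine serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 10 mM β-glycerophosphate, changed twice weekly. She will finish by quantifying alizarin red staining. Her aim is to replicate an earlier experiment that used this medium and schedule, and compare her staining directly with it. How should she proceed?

The phosphate source deserves attention whenever an experiment needs steady exposure. β-Glycerophosphate releases phosphate only as it is hydrolyzed, so the free concentration falls at every feed and recovers at a pace that depends on donor and differentiation stage. Osteoblast markers shift with the dose. At 10 mM, the mineral is also more plentiful and has a lower calcium-to-phosphate ratio than at 3 mM, most likely through spontaneous precipitation. A new study of these cells would therefore normally use 3 mM sodium phosphate at pH 7.4.

This student, however, is replicating an experiment done with 10 mM β-glycerophosphate. The resulting phosphate exposure is part of the condition she has to reproduce. A 3 mM supplement would yield less mineral, and she could mistake the weaker staining for a failure to replicate. Her proposed medium is the right one.

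She should first match the original passage, seeding density and medium volume as closely as she can. Next, she should seed replicate wells from each donor, together with uninduced controls and cell-free wells. She then induces with the stated medium and changes it twice weekly, keeping the original intervals. On day 28, she fixes, washes, stains and quantifies by the earlier procedure, treating each donor as one biological replicate.

Outcomes with these supplements vary among laboratories, so she should document how the medium behaves in her hands. Measuring free phosphate before and after a few feeds will do this without disturbing the design. She can also extract spare washed layers in 1 M hydrochloric acid, assay both ions colorimetrically, and report their molar ratio beside bone's 1.63.

Her conclusion will concern whether the earlier staining result recurs under the same conditions. For that purpose, she should keep 10 mM β-glycerophosphate and run the experiment as written.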